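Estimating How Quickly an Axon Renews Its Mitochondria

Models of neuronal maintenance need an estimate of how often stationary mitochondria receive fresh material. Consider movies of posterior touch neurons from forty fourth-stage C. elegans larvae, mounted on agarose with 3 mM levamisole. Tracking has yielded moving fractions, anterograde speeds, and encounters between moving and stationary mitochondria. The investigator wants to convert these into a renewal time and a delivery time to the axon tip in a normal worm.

The inputs must be calibrated before either time is calculated. Levamisole at this dose roughly doubles the moving fraction and makes encounters more frequent, so renewal may appear too fast. It also lowers anterograde speed by about a quarter, making travel appear too slow. No single correction factor repairs both.

Record about 15 stage-matched animals in each of three conditions: a drug-free membrane device, levamisole on agarose, and levamisole in the device at unchanged pressure. Keep region, duration, movement threshold, and detection sensitivity constant. Compare each animal's moving-to-total ratio by analysis of variance with corrected pairwise tests. If the two treated groups agree and differ from the untreated group, the drug is responsible.

Fit the model to drug-free values alone. The mean encounter interval is observation time divided by encounters per stationary mitochondrion, although an encounter need not transfer material. Uninterrupted travel time is distance divided by anterograde speed.

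Support for these drug effects is limited, which makes the local check worthwhile. Even drug-free estimates describe a restrained animal.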